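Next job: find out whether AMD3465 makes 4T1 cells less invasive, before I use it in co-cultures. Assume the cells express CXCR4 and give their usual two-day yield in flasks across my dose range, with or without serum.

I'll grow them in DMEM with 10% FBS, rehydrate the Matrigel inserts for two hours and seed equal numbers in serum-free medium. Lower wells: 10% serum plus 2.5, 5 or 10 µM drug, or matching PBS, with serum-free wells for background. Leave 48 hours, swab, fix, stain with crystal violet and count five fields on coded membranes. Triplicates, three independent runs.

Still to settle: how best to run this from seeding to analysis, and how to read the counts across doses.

Following a cell through the assay, it is first detached, washed out of serum and dropped onto Matrigel in drug-free medium. Could it get a head start before the drug arrives from below? That would matter if the delay took up much of the invasion period. But the cell settles right against a thin, porous barrier that a small, soluble molecule should cross in minutes to a few hours, roughly, while attaching and digesting matrix takes many hours. Even after dilution into the upper chamber, your doses should far exceed the nanomolar concentrations that block CXCR4.

The cell then spends two days moving towards serum, and may divide after crossing. Slower growth or death could therefore mimic reduced invasion, but your unchanged yields with and without serum make that unlikely. The serum gradient also fades with time, though it does so equally in drug and PBS wells, so the comparison holds.

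I would run it as planned. Use subconfluent cells, detach briefly, wash out the serum and seed promptly, remixing between inserts. Roughly 25,000 to 50,000 cells per 24-well insert is a reasonable start, provided the controls remain countable. Match PBS volumes, check for bubbles beneath the membranes, and swab and fix without letting them dry. Count five predetermined fields, average these per insert and then across triplicates, and express each dose relative to its own run's PBS control, showing the serum-free background alongside. Compare doses with PBS using run as a blocking factor, with n equal to three.

If controls are well above background, consistently lower counts mean that AMD3465 reduces invasion towards serum. A similar drop at all three doses would fit receptor saturation, so you need not see a graded response. Take the lowest fully effective dose into co-culture. Unchanged counts would mean no detectable effect here, although the drug could still act where partner cells supply CXCL12.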